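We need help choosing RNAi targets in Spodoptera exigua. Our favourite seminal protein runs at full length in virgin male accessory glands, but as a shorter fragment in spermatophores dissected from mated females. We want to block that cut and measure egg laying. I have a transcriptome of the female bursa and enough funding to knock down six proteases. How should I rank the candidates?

Every sample showing the fragment has been inside a female, yet each also contains mixed male secretions. Either sex could supply the enzyme, so all six knockdowns might target the wrong moth.

Settle that first. Couple virgins in the dark period, gently part them after five minutes, and remove the female. Kept alive in a clean container, the male will complete the spermatophore externally. Pilot the timing, using fresh natural specimens to judge completeness. Collect intact ones with clean forceps, snap-freeze promptly and consistently, and extract with protease inhibitors. Blot them beside virgin male glands, virgin female tracts and natural spermatophores of similar age.

If the fragment appears externally, prioritise secreted proteases of the male tract. Such cleavage is known for only one protein, and brief coupling could leave female traces, so confirm by knockdown in males. If it appears only after natural mating, bursal proteases become reasonable candidates, though external formation might itself alter processing. Rank those by predicted secretion and expression.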